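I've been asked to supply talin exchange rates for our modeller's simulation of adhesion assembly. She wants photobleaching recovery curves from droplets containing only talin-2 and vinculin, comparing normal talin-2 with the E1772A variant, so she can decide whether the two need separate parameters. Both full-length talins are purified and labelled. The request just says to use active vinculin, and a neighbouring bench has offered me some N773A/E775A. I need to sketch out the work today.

Her rates depend on my having droplets with both talins, so the vinculin comes first. The offered protein weakens just one of two head–tail contacts. With normal, closed talin-2, I should expect essentially nothing to bleach, and any stray aggregate could be mistaken for a slowly exchanging droplet. Being active in a binding assay isn't enough. D1 won't rescue me either, since it binds without producing droplets.

First, I'll make full-length human vinculin with K944Q/R945Q/K1061Q on top of N773A/E775A, disrupting both contacts. I'll use it with both talins. E1772A loosens talin and increases condensation, but it doesn't condense alone.

Second, I'll premix the stocks and dilute into 10 mM imidazole, pH 7.5, with 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT, 0.25% methylcellulose (4000 cP) and an oxygen scavenger. I must match the salt coming from the two talin stocks, or it could masquerade as a variant effect.

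Third, I'll measure total droplet volume after an hour at room temperature, guessing 1 to 6 µM equimolar to begin with, and pick a concentration where both condense. If neither does, I'll recheck my vinculin before touching the crowder.

Fourth, I want to see round droplets fuse. With normal talin-2, wild-type vinculin should give none, and so should my new construct with A50I added. Removing talin's dimerisation domain should strongly suppress them.

Fifth, I'll bleach equal areas in droplets of similar size and identical age, because recovery slows with maturation. I'll subtract background, correct for fading with an unbleached droplet, and extract half-times and mobile fractions from independent mixtures.

Finally, I'll tell her that these are apparent exchange rates, measured with a deliberately opened vinculin in low-salt, crowded buffer. Cells may behave differently. If she later wants membranes, I'll revisit the construct, because those tail residues are also implicated in lipid binding.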